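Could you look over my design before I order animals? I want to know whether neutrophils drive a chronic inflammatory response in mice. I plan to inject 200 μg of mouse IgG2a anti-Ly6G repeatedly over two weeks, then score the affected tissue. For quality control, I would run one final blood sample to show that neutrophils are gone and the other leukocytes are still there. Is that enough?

You also need to ask whether anything increased. That antibody can clear neutrophils while raising monocytes in blood and inflamed tissue. Those monocytes could conceal a real effect or produce one of their own, making either outcome ambiguous. Here is what I would do.

1. Pair every depleting antibody with an inflamed group given its matched isotype.
2. Bleed before starting, 24 hours after each injection and immediately before the next. Collect tissue at the end.
3. Leave Ly6G out of your gates, because bound antibody hides it. From live CD45+ CD11b+ cells, take neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Take monocytes as CD115-positive in blood and Ly6C-high in tissue.
4. Obtain counts per microliter and per fixed amount of tissue, then depleted-to-control ratios with confidence intervals. Frequencies will deceive you, since removing half the leukocytes doubles every other share.
5. Accept the regimen only if neutrophils stay down and monocytes move materially in neither direction at either site. Judge this against the spread among controls. A wide interval does not demonstrate stability.
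6. If monocytes rise, repeat with rat 1A8 before interpreting your scores, and recount both populations. It may deplete poorly, especially in C57BL/6 mice or over long courses, and may not spare monocytes. If it fails, put genetic neutropenia through the same tests.

A matching effect under both regimens supports a role for neutrophils. Two null results argue against one, provided tissue neutrophils fell substantially each time. An effect confined to the murinized antibody remains unresolved, while one confined to the rat antibody suggests monocyte compensation.

The evidence here is thin, and it does not establish the rise's usual size, its cause or its effect on pathology. Measure it in your strain. If monocytes hold steady, this concern calls for no second regimen.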